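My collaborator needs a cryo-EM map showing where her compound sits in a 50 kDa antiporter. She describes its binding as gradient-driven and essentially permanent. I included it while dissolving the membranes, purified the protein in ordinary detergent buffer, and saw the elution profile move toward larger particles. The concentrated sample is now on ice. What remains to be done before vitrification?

Dose the purified sample now, using 100 µM compound in molar excess for two hours on ice. Even supposedly permanent inhibitors can be absent after drug-free purification, yet bind in detergent with no gradient.

Your larger particles could be transporter attached to a host complex, so they are no proof of loading or of an oligomer. Have mass spectrometry look for host proteins.

Reports from different labs conflict, so also vitrify an aliquot without this dose and check which map contains the compound.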